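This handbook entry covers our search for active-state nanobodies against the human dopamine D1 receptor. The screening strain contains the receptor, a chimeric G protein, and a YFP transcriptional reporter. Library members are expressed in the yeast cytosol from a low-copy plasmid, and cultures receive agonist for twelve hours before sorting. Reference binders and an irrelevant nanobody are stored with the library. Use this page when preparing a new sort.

1. Compare reference and irrelevant nanobodies in the library plasmid at zero and maximal agonist, subtracting background. Binding site cannot predict direction, because increased surface delivery can apparently outweigh G protein competition.
2. Collect bright cells if references enhance, dim cells if they inhibit, and both separately if unclear. Gains can run from twofold to beyond tenfold, so automatically choosing dim cells risks losing the best binders.
3. Re-sort enhancers without agonist, keeping baseline cells to exclude constitutive activators.
4. Repeat the comparison for every construct, because enhancement evidence covers only one mutant receptor and chaperoning remains inferred.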